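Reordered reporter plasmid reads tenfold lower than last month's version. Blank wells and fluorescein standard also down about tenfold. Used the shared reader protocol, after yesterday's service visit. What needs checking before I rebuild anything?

Check the reader first, starting with the gain. Your plasmid cannot dim the blanks or the fluorescein, so a tenfold drop in all three points to a change in detection, probably from the service visit. Nothing here suggests you need to rebuild.

You can test that with the data you already have. For each date, subtract the blank from both the reporter and the standard, divide reporter by standard, and normalize to OD. If the two dates agree within your usual scatter, the plasmid is behaving as before.

Next, compare the settings recorded in last month's data file with those in the new one, since a shared protocol can change while keeping its name. Look for a different gain or detector voltage, or a switch between fixed and automatic gain. Then check wavelengths, bandwidths, filters and dichroic, top versus bottom reading, focal height, and flash number or integration time. Restore anything that differs in your own copy of the protocol and reread the standard.

If the settings match, ask the engineer what was replaced or recalibrated, because the same gain number can give different counts afterward. A misplaced filter or poorly seated optic is also possible. Run a fresh fluorescein dilution series with blanks in your usual plate type and volume, on a second reader too if you have one. If it is linear and the detection limit is as good as before, only the scale has changed and you can carry on. If the low concentrations now vanish into noise, sensitivity has been lost and the engineer should come back.

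Only if the normalized reporter is still low would I grow three colonies each of the old and new versions on one plate, then sequence the new plasmid if they differ. Keep a fluorescein series on every plate and report fluorescein equivalents per OD so that runs stay comparable. Do warn the other users, whose readings have probably shifted too.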